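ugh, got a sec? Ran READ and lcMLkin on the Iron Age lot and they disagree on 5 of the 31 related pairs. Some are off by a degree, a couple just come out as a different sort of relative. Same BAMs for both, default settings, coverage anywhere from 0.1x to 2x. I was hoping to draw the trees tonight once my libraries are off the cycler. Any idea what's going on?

Most likely it's low coverage, so sort the five pairs by shared SNPs. If they involve your 0.1x samples or sit near READ's cutoffs, that's probably it. Otherwise suspect lcMLkin's allele frequencies, which are noisy when estimated from a small cohort, or READ's baseline, which underestimates kinship if most pairs are related. Renormalising on unrelated pairs fixes the latter.

The different types may be no conflict at all, since original READ only gives degrees. lcMLkin's split between siblings and parent and child is shaky at low coverage and occasionally wrong at good coverage. Original READ also calls third-degree pairs unrelated.

Draw tonight from the 26 agreeing pairs and pencil in the five, checking sex, mtDNA and age at death. Before fixing generations, plot windowed mismatch rates for every first-degree pair: parent and child stay level, while siblings switch between three levels. Confirm later with imputation and ancIBD where both exceed about 500,000 SNPs. Run KIN on the whole set to help with any left unresolved.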